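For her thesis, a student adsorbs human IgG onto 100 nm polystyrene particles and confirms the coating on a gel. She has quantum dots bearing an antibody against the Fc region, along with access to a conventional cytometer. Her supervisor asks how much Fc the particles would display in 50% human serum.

The usual choice, labelling in buffer alone, misses the way serum hinders binding.

**1. What should she expect in serum?**

She should expect roughly 5–20% of the buffer fluorescence, even after IgG depletion and with the coating intact. Loosely bound proteins probably mask the epitopes. The evidence covers few proteins, so she must determine her own ratio.

**2. How can she measure it when single particles scatter too faintly?**

She illuminates many per event, starting near 10¹²/mL, with thresholds set on probe-only medium and all settings and particle concentrations constant. She titrates probe in buffer and depleted serum, agitates for an hour at 37 °C, and reads unwashed. She then divides the background-subtracted serum plateau by the buffer plateau.

**3. How can she tell why the signal fell?**

She labels serum-exposed, washed particles in buffer, where recovery rules out epitope loss. She also reads buffer-labelled, washed particles in serum, where undiminished brightness rules out optical effects. Passing both indicates hindered binding, though she must measure leftover IgG to exclude competition.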